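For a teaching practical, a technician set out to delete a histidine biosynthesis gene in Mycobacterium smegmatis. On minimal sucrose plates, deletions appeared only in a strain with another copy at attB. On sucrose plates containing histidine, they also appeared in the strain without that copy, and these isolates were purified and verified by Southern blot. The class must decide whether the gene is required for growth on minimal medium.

Plate washed cells of the verified null on sucrose-free minimal agar with and without histidine, beside the parent and the complemented strain. The reasoning is that knockout yield equals the chance of isolating a mutant multiplied by its chance of growing. When deletions exist only in merodiploids, those factors are confounded, and exchanging the extra copy for an empty vector separates them. Here the histidine plates already supplied the null, so ordinary plating measures growth alone. If only the null fails, and only without histidine, call the gene required on minimal medium.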